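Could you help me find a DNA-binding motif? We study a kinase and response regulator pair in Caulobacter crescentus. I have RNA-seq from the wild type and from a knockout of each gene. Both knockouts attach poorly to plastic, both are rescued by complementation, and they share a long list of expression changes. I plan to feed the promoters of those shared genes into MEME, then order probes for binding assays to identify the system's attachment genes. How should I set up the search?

Make a strain lacking both genes before you choose promoters, because the input list matters more than the search settings.

Each knockout still contains half of the pair. The stranded kinase might phosphorylate other regulators, while the stranded regulator might be activated by other donors and never switched off. Both strains can then share expression changes and poor attachment even though cells lacking the whole system attach normally. Your rescues cannot exclude this, since they restore the partnership along with the missing function. You could end up with a convincing motif belonging to another regulator.

1. Delete both genes in frame, leaving no marker or functional domain. Rebuild the singles that way if they contain cassettes.

2. Complement the double with both genes and each single with its own, at near-native levels. Give the wild type and all mutants empty-vector controls.

3. Measure attachment and collect RNA from all strains together. Compare the double with the wild type and both singles.

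4. Say attachment needs the system if the double has a defect that the pair rescues. Call the double normal only if its confidence interval excludes a loss you defined beforehand as meaningful. In that case, the system is dispensable in this assay, although redundancy or other roles remain possible.

5. If only the singles attach poorly, add each gene separately to the double and look for the defect to return. Use phosphorylation-site mutants to test phosphotransfer, and inspect partner and flanking transcripts for artefacts. These checks matter because the cross-talk explanation is unproven, and how often this pattern occurs is unclear.

6. Take your candidate regulon from the double versus the wild type. Set aside changes confined to the singles as possible side effects, even when both share them.

7. Run MEME on one upstream region per candidate operon, using unaffected promoters as controls. Then order probes, since expression changes alone cannot establish direct binding.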